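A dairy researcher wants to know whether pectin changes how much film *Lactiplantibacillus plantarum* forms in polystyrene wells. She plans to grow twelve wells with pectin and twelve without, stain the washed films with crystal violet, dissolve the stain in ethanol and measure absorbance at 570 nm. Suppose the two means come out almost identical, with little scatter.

**1. Can she report that pectin has no effect?**

Not yet. Absorbance registers only dye that dissolves. In robust Pseudomonas biofilms on glass, growth with low-molecular-weight DNA increases the dye that ethanol leaves behind, while the ethanol reading stays near the control's. For her organism, additive and plastic, she should assume neither complete recovery nor bias. Extra wells would not reveal a systematic recovery error.

**2. What should she do with the plate?**

She should drain the ethanol and refill both pectin and control wells with an equal volume of 10% v/v acetic acid. After 1 hour, she reads that liquid at 570 nm. Wells that look colorless get the acid too, since appearance does not prove full recovery.

**3. How does she reach a conclusion?**

She compares the groups within each solvent, because absorbance depends on the solvent. Ethanol is often adequate, so negligible acid readings, or the same acid-to-ethanol proportion in both groups, would be unsurprising. With that result she reports no detectable change in staining. Otherwise, she measures and reports both fractions throughout the pectin project.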